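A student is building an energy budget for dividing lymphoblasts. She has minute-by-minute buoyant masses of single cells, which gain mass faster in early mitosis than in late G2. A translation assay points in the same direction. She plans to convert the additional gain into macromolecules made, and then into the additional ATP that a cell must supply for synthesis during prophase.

**1. Why might her ATP estimate be too high?**

Mitotic cells swell, and solutes entering with the water, possibly ions, can add buoyant mass. She would be charging synthesis costs for material that was merely imported. If a cell grows 2% in 15 minutes, another 0.3% inflates its rate by 15%. A simultaneous rise in translation does not rule this out.

**2. What should she measure before converting anything?**

She should weigh cells in vehicle or the sodium–proton exchange inhibitor EIPA, starting at 10 µM, and confirm suppressed swelling with preserved G2 growth. For each cell, she divides the mass-normalised slope for the first 15 minutes of mitosis by that for the last 30 minutes of G2. She also needs translation measurements under both treatments.

**3. Which rate belongs in the budget?**

If translation is unchanged, she should use the inhibited rate and treat the difference between mean ratios as swelling-associated. If translation falls, the contributions remain unresolved. Support for this effect is limited and cells differ, so she cannot borrow a fixed correction.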